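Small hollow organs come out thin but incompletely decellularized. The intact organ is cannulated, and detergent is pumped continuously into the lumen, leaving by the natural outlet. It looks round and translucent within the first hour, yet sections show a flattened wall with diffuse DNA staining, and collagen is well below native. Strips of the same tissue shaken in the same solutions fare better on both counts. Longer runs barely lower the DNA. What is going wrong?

Most likely you are inflating the organ. The natural outlet resists flow, so pressure builds and stretches the wall, and the early translucency reflects thinning. Keeping the organ full can worsen both DNA removal and collagen retention, probably because prolonged stretch damages the matrix while pooled fluid lets released DNA settle back onto it. The better strips show that your solutions work.

To confirm it, stop the pump and open the outlet. Prompt collapse indicates back pressure. You can also tee a vertical tube into the inlet as a manometer, aiming for no more than a few centimeters of water above the reading for the cannula alone.

Fix the drainage before extending the run. In a rat bladder, cut off the apex so fluid leaves freely, and widen the opening if it still swells. Other organs may respond differently, so try a cut outlet on one or two first.

If you need an intact organ, stent the outlet or add a drain, and feed by gravity from a low reservoir so the wall stays slack. Alternatively, fill it partway, shake it submerged in detergent, and exchange the contents every hour or so. If a sheet will do, open it and shake it like the strips.

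Diffuse DNA clears poorly with more detergent, so if it persists with free drainage, wash thoroughly and add DNase I at about 50 U/mL with magnesium and calcium for 2 to 4 hours at 37°C.

Check how the collagen was normalized too, since retained water lowers values per wet weight. On the next run, compare a slack organ with strips and native tissue by dry weight, aiming for under 50 ng DNA per mg.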